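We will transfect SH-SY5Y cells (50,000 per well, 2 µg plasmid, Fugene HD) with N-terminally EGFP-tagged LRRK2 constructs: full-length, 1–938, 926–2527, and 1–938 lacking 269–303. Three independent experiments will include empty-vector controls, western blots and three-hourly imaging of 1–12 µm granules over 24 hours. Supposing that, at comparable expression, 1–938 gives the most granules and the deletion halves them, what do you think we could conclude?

My first question is whether EGFP could produce this ranking. It dimerises weakly and could help an already sticky protein to cluster. However, every construct carries the same tag at its N-terminus, and full-length, 1–938 and the deletion even share the same junction. To explain the result, EGFP would have to act very differently on closely related fusions at comparable expression, and that difference would itself depend on LRRK2 sequence. It may shift absolute granule numbers, but it is unlikely to create the pattern. If the empty vector expresses EGFP, diffuse fluorescence there would also exclude granule formation by the tag alone.

I also wonder about the heavy plasmid load, since granule formation depends steeply on concentration and large constructs often express poorly. That could easily produce a twofold difference, but comparable expression is part of the supposition. The two short constructs differ by only 35 residues, so their delivery should be similar too. Counting per fluorescent cell, at similar brightness, would keep the full-length comparison fair.

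Finally, residues 269–303 lie in the armadillo repeat region, so removing them could alter neighbouring folding as well as remove a sticky segment. This limits how precisely I can assign a mechanism, but leaves the effect of the deletion intact.

I would conclude that, when overexpressed as an EGFP fusion in SH-SY5Y cells, LRRK2 1–938 is sufficient to form granules and does so more readily than full-length protein or 926–2527. Residues 269–303 contribute substantially but are not essential, since half the granules remain. The lower count with full-length protein is consistent with the rest of LRRK2 restraining its N-terminal region, although it does not prove this. Imaging alone would not establish that the granules are amyloid, insoluble or toxic, or that endogenous LRRK2 forms them.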